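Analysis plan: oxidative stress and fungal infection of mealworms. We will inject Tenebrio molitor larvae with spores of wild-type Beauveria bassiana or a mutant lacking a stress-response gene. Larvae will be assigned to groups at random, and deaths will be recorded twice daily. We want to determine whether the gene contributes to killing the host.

The strains will be compared at two doses. One will be fully lethal with wild type. The other will be found by reducing the wild-type dose until a few larvae remain alive after deaths have levelled off.

We include the second because, in fruit flies injected with Providencia alcalifaciens, a fully lethal dose can miss attenuation that appears at a lower one. This has not been established for fungi in mealworms, but it gives us reason to look. Detecting a known weak strain at the high dose will not excuse the second comparison.

Doses will be matched on viable spores and confirmed by plating, since microscope counts include dead ones. Both strains and a carrier control will be injected on the same day. We will run a log-rank test at each dose, censoring survivors at the final observation.

A difference limited to the lower dose must recur at matched counts to qualify as attenuation, and be reversed by complementation to be assigned to the gene. Overlap at both will be reported as no difference detected within that range. If every low-dose wild-type larva dies, we will dilute further and rerun before judging the gene.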